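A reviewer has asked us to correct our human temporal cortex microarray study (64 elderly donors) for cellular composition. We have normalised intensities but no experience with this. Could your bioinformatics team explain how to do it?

Estimate each sample's cell composition from marker genes, then add those estimates as covariates. I'd use the R package BRETIGEA.

Start with log2 intensities, drop unexpressed probes, keep the highest-expressed probe per gene, and use gene symbols as row names. Running brainCells(expr, nMarker = 50) gives relative scores, rather than percentages, for six cell types.

Add the neuron, astrocyte, oligodendrocyte, microglia and endothelial scores to your limma model alongside age, sex, RNA quality, postmortem interval and batch. I'd omit oligodendrocyte precursors, whose markers barely correlate in aged cortex, making their score unreliable. To confirm, calculate each type's median pairwise marker correlation across your samples. Roughly, 0.4 or above is usable, while values near 0.1 argue for omission. If scores are highly correlated, use their first two or three principal components instead.

Show the reviewer whether scores differ between groups, and report both adjusted and unadjusted results, since adjustment can remove real disease effects that accompany cell loss.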